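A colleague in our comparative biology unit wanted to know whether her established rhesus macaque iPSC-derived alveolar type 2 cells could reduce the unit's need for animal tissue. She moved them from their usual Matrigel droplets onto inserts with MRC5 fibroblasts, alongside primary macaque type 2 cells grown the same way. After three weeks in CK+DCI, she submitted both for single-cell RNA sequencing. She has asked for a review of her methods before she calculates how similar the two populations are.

A single-cell profile records a cell's response to its neighbors as well as its origin, and two populations can respond differently to the same neighbor. MRC5 fibroblasts support human primary type 2 cells, yet within a week they lower SFTPC and NKX2-1 in iPSC-derived cells and move some into a KRT17-positive transitional state. Her design may therefore underestimate the resemblance.

That evidence is limited to one human line, one feeder and one medium, so she should test it in macaque cells as she repeats the work.

1. Grow the derived cells with and without MRC5 for a week, and measure SFTPC and KRT17. Keep feeder-free cells as the benchmark if they hold their identity. Time both populations to confluence, because the schedule below uses human working values.
2. Three weeks before capture, put 5,000 sorted primary cells and 50,000 fibroblasts into each 24-well insert, in 100 µL of equal parts Matrigel and medium. Avoid passaging, which reduces SFTPC.
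3. One week before capture, plate dissociated derived cells without fibroblasts in droplets at 400 cells/µL. Also seed 10,000 per insert in 100 µL of the same mixture to control for format. The late start offsets their faster growth and limits the rise in KRT8 and KRT17.
4. Supply CK+DCI on alternate days, placing 500 µL below inserts.
5. Harvest together at similar confluence, and isolate uncultured cells from the same animals' cryopreserved lung, since culture reduces maturity.
6. Sort viable cells, adding EPCAM selection for cocultures. Never select on an SFTPC reporter, which would conceal drift.
7. Confirm that the feeder-free cells retain SFTPC, and inspect any SFTPC-low clusters for KRT17, KRT8 and CLDN4. Compute Pearson correlations on about 3,000 variable genes, and assess maturation separately in each cell cycle phase.

Her write-up should explain that feeders and time in culture still differ, so origin alone cannot be credited with every difference.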